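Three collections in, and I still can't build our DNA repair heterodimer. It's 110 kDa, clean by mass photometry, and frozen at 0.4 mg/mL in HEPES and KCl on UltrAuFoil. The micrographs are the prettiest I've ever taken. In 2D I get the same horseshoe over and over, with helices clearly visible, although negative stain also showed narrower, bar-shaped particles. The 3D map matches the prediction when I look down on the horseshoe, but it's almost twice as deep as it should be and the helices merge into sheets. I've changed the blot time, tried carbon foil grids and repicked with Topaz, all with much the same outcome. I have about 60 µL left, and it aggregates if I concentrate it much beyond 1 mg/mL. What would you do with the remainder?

I'd screen graphene oxide and a couple of additives, with 40 degrees of tilt on UltrAuFoil as the fallback, since tilting only partly restores missing views. You have preferred orientation: the horseshoe lies flat at the air-water interface, and the bars in stain are probably your missing side views. Holey carbon leaves that interface unchanged, and Topaz cannot pick absent views.

I'd divide the 60 µL like this:

- Use 12 µL for four grids in your current condition, as controls and for tilting, unless you have spares. Process with patch CTF and per-particle defocus, then build a fresh ab initio model.
- Dilute 10 µL to 0.05 to 0.1 mg/mL for graphene oxide, or 2 nm continuous carbon if necessary, though carbon costs contrast at 110 kDa. A support may recover the views seen in stain.
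- Use 12 µL to try a low level of detergent, such as 0.003% LMNG, added just before plunging. Skip CHAPSO, which usually needs more protein than you can reach.
- If you can get the lysine-rich, 21-residue cryo-EM additive peptide resembling the cyclin B1 amino terminus, add it at 200 µM to 8 µL on ice. It may compete for the interface and suits 0.4 mg/mL protein. It's unproven beyond kinase-cyclin complexes, so check for aggregation and extra density.
- Keep the rest for the winning condition.

Collect about 500 movies per new condition, look for bars in 2D using a picker that isn't trained only on horseshoes, and check coverage in 3D before a fourth collection. Merge complementary datasets, trim the excess horseshoes, and judge progress by directional FSC and separated helices. If the map is still stretched, try adding a DNA substrate or Fab to change which surface adsorbs.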